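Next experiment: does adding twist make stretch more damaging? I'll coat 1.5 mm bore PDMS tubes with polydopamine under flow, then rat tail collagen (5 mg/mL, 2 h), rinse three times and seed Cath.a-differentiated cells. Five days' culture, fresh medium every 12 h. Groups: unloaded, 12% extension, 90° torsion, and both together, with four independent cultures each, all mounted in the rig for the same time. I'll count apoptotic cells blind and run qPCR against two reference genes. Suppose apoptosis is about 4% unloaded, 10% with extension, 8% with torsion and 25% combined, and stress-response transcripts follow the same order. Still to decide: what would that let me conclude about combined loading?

I could conclude that adding 90° torsion makes 12% extension more damaging to these cells, and that the combination causes more apoptosis than the separate effects added together, provided the four cultures agree reasonably well.

Extension adds 6 percentage points to the 4% baseline and torsion adds 4, so additivity predicts about 14%. The observed 25% is 11 points higher, and two and a half times the rate with extension alone. The transcripts support the same ordering by a separate readout. Equal time in the rig accounts for handling, and blind counting protects the scoring.

Could deformation release enough dopamine or oligomers from the coating to cause this? It would need to free a toxic dose during loading, particularly in the combined group. Polydopamine is a very thin, largely insoluble film, here lying under collagen, and three rinses plus about ten medium changes will have removed most loosely held material. Any cracking would not turn it back into free dopamine. The coated, unloaded tubes also show little death. Leaching is not a credible explanation for an effect this large.

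I'll test the extension-by-torsion interaction on the percentage scale, using culture as the replicate, and report the excess over additivity with its confidence interval. The conclusion is that, at these loads, twist and stretch together produce greater than additive apoptosis, accompanied by the strongest stress response.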